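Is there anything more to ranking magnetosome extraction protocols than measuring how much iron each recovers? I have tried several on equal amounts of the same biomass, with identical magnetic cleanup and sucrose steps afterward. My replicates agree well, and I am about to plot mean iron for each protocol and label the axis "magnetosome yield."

Best answer: Most people equate purified iron with yield, but that rewards protocols that leave cells unbroken. Those cells follow the magnet through repeated washes and can cross a 60% sucrose cushion. They contribute trapped crystals plus much other iron, since magnetite may account for just 25–45% of their total.

Measure the unlysed fraction, u, in every replicate by counting cells with a permeant DNA stain before and after extraction. Your reading exceeds free magnetosome iron by a factor of 1 + ku/[f(1 − u)]. Use 0.25–0.45 for the magnetite share, f, and 0–1 for k, which compares cell recovery with particle recovery. If both are recovered equally, a protocol achieving 90% lysis looks roughly 25–45% better than it is. A lead within your calculated range establishes nothing about yield.

Also scan plenty of low-magnification electron micrographs, and repeat disruption and purification wherever cells appear. Direct evidence for the bias is limited, so compare a redisrupted, rewashed aliquot with one that is only rewashed. Losing both cells and additional iron supports it. Your axis label is fair for almost fully lysed, cell-free preparations.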